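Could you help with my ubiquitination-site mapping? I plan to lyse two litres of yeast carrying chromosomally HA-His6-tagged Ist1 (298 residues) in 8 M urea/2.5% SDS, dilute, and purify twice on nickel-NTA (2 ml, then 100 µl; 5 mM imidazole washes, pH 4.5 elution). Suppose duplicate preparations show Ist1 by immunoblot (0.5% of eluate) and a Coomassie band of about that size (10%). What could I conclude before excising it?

The immunoblot and the stain answer different questions. The blot detects tagged Ist1 however small a share of the eluate it represents, whereas Coomassie shows whatever is abundant.

As a rough estimate, two litres contain 5 × 10¹⁰ cells. A few thousand Ist1 molecules per cell would give about 10 µg, and 10–30% recovery would leave 100–300 ng in the stained lane. A faint Ist1 band is therefore plausible.

However, the lysate also contains hundreds of milligrams of other protein, so carrying through only one part in 100,000 would rival Ist1. Denaturation does not stop histidine-rich yeast proteins binding nickel, 5 mM imidazole is a mild wash, and acid elution releases them too. The second nickel step largely selects the same contaminants again. Many abundant yeast proteins run near Ist1, and they would recur in duplicates, so this alternative is quite likely.

The band's position also matters. One ubiquitin adds about 8.6 kDa, so even a pure band at the unmodified size would largely exclude the molecules needed for site mapping.

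The supportable conclusion is that tagged Ist1 was reproducibly recovered. The stained band's identity, its purity and any ubiquitination remain unestablished. An untagged parent strain should be purified identically and run alongside: a band present only in the tagged preparation, aligned with the HA signal, would support the assignment. Mass spectrometry can then establish its composition, and excision should include the region above it, guided by slower HA-reactive species, to search for diglycine-modified lysines.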